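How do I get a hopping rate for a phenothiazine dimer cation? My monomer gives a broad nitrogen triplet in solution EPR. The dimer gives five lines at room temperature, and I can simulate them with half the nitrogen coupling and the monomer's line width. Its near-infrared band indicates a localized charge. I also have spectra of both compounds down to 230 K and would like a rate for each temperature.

Your fit cannot establish fast exchange or negligible protons, because narrowing from averaged, unresolved proton couplings may offset exchange broadening. Nitrogen-only exchange simulations can therefore still fail. Measure those couplings by frozen-solution ¹H ENDOR, checking that monomer and dimer agree. Include the largest isotropic values with nitrogen in a two-site exchange model. At each temperature, refit the monomer's residual width with exchange effectively off, so protons are not counted twice. Then fix that width and fit only the dimer's rate. Supporting evidence is limited, so compare fits with and without protons.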